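When two functions depend on one part, breaking it to test the first also removes the second. The gene regulator YAP is often mutated to prevent binding to its partner TEAD, but the mutation weakens association with another partner, SRF, too. In mammary cells, responses then vanish and appear to need TEAD, although depleting TEAD itself increases them.

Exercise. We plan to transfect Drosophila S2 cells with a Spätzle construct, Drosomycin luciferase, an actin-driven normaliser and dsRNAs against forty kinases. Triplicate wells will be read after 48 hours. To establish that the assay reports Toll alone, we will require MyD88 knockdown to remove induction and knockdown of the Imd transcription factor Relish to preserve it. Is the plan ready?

Solution. One acceptance test trusts a component to serve only its best-known pathway, so any second role will be mistaken for the first. Silencing Relish resembles mutating YAP: Imd, like TEAD, would be held responsible for the whole loss, and a good assay rejected as contaminated.

Spätzle-induced Drosomycin activity in S2 cells can need both Relish and Dorsal without needing upstream Imd components. The two factors may cooperate at the promoter. Reports are mixed, so test both knockdowns in your stock.

Before screening, keep MyD88 as the blocking control and make Imd or Kenny the control that should preserve induction. Confirm that those dsRNAs suppress an Attacin A reporter given heat-killed E. coli for four hours. Investigate unintended Imd stimulation if they also lower the Spätzle response.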